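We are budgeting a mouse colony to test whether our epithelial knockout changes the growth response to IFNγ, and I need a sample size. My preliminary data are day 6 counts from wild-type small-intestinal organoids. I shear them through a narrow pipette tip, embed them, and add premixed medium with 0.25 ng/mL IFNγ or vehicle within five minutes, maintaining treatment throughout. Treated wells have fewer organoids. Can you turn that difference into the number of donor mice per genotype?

Rerun the pilot with a cytokine-free rest after shearing before you calculate anything. Give all wells the same interval, at least 90 minutes or simply 24 hours. Your present difference may reflect IFNγ stopping injured fragments from establishing, which subtracting vehicle cannot separate from growth. You could end up breeding mice to study the wrong effect.

Also stop treatment after four days, as a fifth can reduce Lgr5-positive stem cells. Measure number and area on day 6, then base the sample size on the new between-mouse variation and the smallest genotype difference that matters.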